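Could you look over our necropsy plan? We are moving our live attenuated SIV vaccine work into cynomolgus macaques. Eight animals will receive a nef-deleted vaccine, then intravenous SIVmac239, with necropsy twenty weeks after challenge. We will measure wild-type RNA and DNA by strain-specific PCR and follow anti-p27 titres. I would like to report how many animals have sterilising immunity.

Look for traces of Nef before making that claim. Indian rhesus vaccinees that pass your tests can still have lymph node CD8+ T cells responding to challenge-specific Nef, probably because some cells were infected before the virus was contained. This isn't established in cynomolgus macaques, and background could mimic it.

Your most important addition is therefore a vaccinated group that is never challenged, matched for vaccine and time since vaccination. Test everyone blind, including naive and wild-type-infected controls.

Stimulate viable mesenteric node cells for 14 hours with peptides covering the challenge-specific Nef region (15-mers overlapping by 11, 5 µg/ml). Stain for IFN-γ, TNF-α, IL-2 and IL-17. Count CD8+ responses above 0.01% after subtracting medium-only background for each cytokine combination.

Also stain spleen for wild-type Nef with KK77, although staining in protected animals is only anecdotal and concerns SIVrtTA vaccinees.

If unchallenged animals react similarly, reclassify nobody on that assay. If only challenged animals react, report probable controlled or cleared infection. Try an intermediate category for stain-positive animals, and report T cell responses alone without changing the classification.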